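Water lost in an athlete's stool counts as retained if rehydration is scored as drink minus urine. Concentrated milk drinks benefit unfairly, because their unabsorbed carbohydrate holds water in the bowel, and the score lumps it with water that the body absorbed.

Brain-mapping software suffers from similar bookkeeping. Its alignments are judged against an expert's landmarks, so her mistakes are charged to the program and can outweigh its own. In both cases, two contributions are reported under the name of one.

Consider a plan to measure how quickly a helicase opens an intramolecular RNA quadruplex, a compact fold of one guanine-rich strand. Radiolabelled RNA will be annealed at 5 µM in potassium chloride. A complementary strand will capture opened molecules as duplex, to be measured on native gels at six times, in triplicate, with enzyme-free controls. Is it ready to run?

Here too, one tally accepts contributions from anywhere. Duplex corresponds to the retention score, and the overlooked stool water to RNA released from quadruplexes of several strands, which also form in potassium. A helicase can dismantle these while leaving a very stable single-strand fold intact. The plan could deliver a reproducible rate for an event that never occurs.

It needs a different analysis first. Locate the intermolecular band, usually the slowest, with the help of a lithium-annealed sample in which it should weaken. Plot both quadruplexes and the duplex as shares of the whole lane, starting at time zero. Then measure intramolecular unfolding by the proportional fall in that form's own share, compare it with the enzyme-free control, and fit a rate only if it declines.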